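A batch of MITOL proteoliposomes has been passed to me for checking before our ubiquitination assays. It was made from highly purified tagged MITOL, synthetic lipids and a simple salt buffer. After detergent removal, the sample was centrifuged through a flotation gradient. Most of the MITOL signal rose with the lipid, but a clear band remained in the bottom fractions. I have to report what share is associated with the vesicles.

I would distrust MITOL outside the membrane fraction if this were a cell homogenate. There it can detach during handling, perhaps through continuing p97/VCP activity, and misrepresent its location in the cell. This batch contains only purified components, with no p97 or ATP, so a p97 inhibitor would have nothing to act on.

I'll read the bottom band normally, as protein that is not associated with floating vesicles. After correcting for fraction volumes and checking recovery against the input, I'll divide the floated signal by the total and report that share.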